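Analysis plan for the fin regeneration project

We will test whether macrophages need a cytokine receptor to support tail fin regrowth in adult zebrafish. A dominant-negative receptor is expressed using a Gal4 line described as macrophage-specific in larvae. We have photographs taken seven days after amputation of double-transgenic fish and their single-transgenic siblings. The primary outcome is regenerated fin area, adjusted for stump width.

Before assigning any effect to macrophages, we will count the cells this driver labels in regenerating adult fins. Larval specificity may not persist, and sibling controls cannot reveal extra targets. In matched fish carrying a nuclear reporter, we will identify cell types with independent markers, then calculate the labeled fraction of each type and the macrophage share of all labeled cells. Our conclusion will list every substantially labeled population as a possible source of the effect. If there are several, a macrophage claim will require reproducing the defect with the others spared.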